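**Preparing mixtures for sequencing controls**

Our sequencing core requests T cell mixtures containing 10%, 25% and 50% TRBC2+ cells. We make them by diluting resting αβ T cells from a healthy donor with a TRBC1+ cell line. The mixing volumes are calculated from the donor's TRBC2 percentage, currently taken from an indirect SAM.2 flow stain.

1. **Validate by co-staining TRBC1.** SAM.2 can undercount, even after normalization to single positives. Laboratories differ, so check yours: live CD3+TCRγδ− singlets should form two clusters with under roughly 3% double negatives. Otherwise, try JX1.1.
2. **Fall back cautiously.** Use the TRBC1-negative fraction only for healthy, resting cells with two clean peaks. Patient material needs both stains, because receptor loss and spurious dim subsets mislead.
3. **Calculate the mixture.** The donor cell share equals the target percentage divided by the TRBC2 percentage among all donor αβ T cells.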